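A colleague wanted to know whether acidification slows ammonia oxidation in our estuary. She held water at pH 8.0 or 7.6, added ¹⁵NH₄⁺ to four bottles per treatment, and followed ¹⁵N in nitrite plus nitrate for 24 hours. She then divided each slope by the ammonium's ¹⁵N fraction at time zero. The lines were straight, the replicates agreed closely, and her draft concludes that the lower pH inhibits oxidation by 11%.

Before claiming inhibition, measure ammonium's ¹⁵N fraction, F, throughout the incubation at both pH values, and divide each slope by its own time-averaged F. The community regenerates unlabeled ammonium while consuming tracer, so F falls. The draft's rates are therefore roughly the true rates multiplied by mean F / initial F. If acidification speeds ammonium turnover, that alone could produce an 11% gap. Replicates share this error, and the lines stay nearly straight even when F halves.

If F cannot be followed, repeat both treatments with paired bottles, one receiving ¹⁵NH₄⁺ and unlabeled nitrite, the other matching amounts of ¹⁵NO₂⁻ and unlabeled ammonium. In the latter, with f as nitrite's mean ¹⁵N fraction over an interval Δt, calculate:

Nitrite oxidation = Δ[¹⁵NO₃⁻] / (f × Δt).

Ammonia oxidation = Δ[¹⁴NO₂⁻]/Δt + (1 − f) × nitrite oxidation.

Confirm that label leaving nitrite turns up in nitrate. A decrease this small can vanish under this check. For now, the draft should report apparent rates and say that slower oxidation cannot be distinguished from faster label dilution.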